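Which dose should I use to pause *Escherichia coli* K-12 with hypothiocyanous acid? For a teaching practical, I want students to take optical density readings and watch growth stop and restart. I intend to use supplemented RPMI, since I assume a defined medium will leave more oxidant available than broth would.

Check the medium along with the dose. Mid-log *Staphylococcus aureus* COL pauses for one to two hours in LB at about 135–250 µM, yet shows no notable delay in supplemented RPMI even at 250 µM. That ranking may not carry over to *E. coli*, but it makes your assumption unsafe.

Give density-matched cultures in both media 0, 94, 136, 176 and 250 µM from one fresh, quantified batch, and follow them for about four hours. Build the practical around a combination only once it gives a clear pause followed by normal growth.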